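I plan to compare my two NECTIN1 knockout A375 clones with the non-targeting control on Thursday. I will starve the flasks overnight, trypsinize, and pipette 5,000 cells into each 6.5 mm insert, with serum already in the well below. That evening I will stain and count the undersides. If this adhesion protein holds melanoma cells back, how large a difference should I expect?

My cells would meet the serum while still scattered and fresh from trypsin. Starved A375 controls treated that way migrate about as much as knockouts, so I should expect little difference even if I am right about NECTIN1. They probably lack the adherens junctions that would restrain them.

Adding cells alone won't fix this, since crowded controls also need time to settle. I'll load 40,000 per insert, leave them there for 12 hours without serum, IGF1 or insulin, and check a spare for junctions. Then I'll give them 6 hours over serum.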